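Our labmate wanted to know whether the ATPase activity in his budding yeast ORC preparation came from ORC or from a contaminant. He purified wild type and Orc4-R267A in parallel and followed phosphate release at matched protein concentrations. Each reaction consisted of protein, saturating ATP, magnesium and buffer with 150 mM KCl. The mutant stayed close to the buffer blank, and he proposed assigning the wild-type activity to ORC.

His reading is sound. R267A becomes misleading when an experiment depends on origin binding, because in stringent gel shifts it loses ATP-stimulated binding as well as hydrolysis. Such experiments call for wild type with ATPγS. These reactions contain no DNA, so weak origin binding cannot affect them, and the mutant is simply serving as an inactive enzyme.

He should go ahead as usual by subtracting the blank, fitting the linear part of each time course and dividing by the amount of ORC. The inactive preparation, purified in parallel, supports his assignment.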